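A fluorescent fatty acid fed to nematodes is meant to reveal their fat stores. In ordinary late larvae the brightest spots are other organelles, called gut granules, and are disregarded. But in newly dormant daf-2 mutants they are mostly fat droplets, possibly because these larvae hoard fat, so the rule discards what was wanted.

CD14 staining is meant to clear monocytes out of a T cell analysis, and in blood it does so at little cost. In human liver it also removes some vigorous cytokine-producing T cells, which have probably borrowed the protein. In each case, a sign that picks out one thing in familiar material belongs to something else as well in another.

Exercise

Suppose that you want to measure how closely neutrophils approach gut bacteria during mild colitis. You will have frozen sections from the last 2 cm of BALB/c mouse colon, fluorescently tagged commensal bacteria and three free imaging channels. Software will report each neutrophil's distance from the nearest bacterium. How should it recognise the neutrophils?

Solution

Habit suggests Ly6G, but that would export a one-sign rule from blood to an organ with different inhabitants, where it may collect them too. Ly6G corresponds to brightness or CD14, and colonocytes to the misfiled droplets or T cells. Since colonocytes border the lumen, including them would shorten the measured distances and suggest a rank of neutrophils confronting the bacteria. The earlier rules lose wanted objects, whereas this one admits unwanted ones, so the definition must be narrowed.

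Distal colonocytes express Ly6G strongly even in healthy mice, although proximal epithelium has little or none. Give your three channels to neutrophil elastase, EpCAM and DAPI. Have the software identify epithelial cells first, and measure only from elastase-positive, EpCAM-negative cells. Neutrophils crossing the lining will overlap with epithelial signal, so mark those by hand, looking for a ring-shaped or lobed nucleus.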